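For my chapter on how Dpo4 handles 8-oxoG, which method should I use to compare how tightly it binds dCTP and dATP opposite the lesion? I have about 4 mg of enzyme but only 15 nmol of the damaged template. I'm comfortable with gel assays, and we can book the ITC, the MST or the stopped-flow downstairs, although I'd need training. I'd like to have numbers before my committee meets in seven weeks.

Use single-turnover gel kinetics, then check binding by MST. You already have the gel skills, and you will get kpol and the half-saturating concentration (K½) for each nucleotide from well under 1 nmol of template. K½ may approximate Kd, but even with slow chemistry a clean hyperbola can hide steps that separate them.

Start with 20 nM labelled primer/template, 200 nM Dpo4 and 5 mM free magnesium. Use eight concentrations, roughly 2 to 1,000 µM for dCTP and 25 to 2,000 µM for dATP, with eight time points each. Fit exponentials, then fit the rates to a hyperbola, and check that doubling the enzyme changes nothing.

Pilot the highest dCTP concentration this week, since it may outrun hand quenching. If it is half finished within about 15 seconds, cool the reactions for both nucleotides or borrow a quench-flow. Allow two weeks for optimization and three for triplicates, including an undamaged G control, leaving two spare.

Book MST training now and run it alongside under matching conditions, with labelled DNA, saturating enzyme and a dideoxy-terminated primer to block insertion. Titrate from far below K½. It uses little material, though the missing hydroxyl can alter binding. Stopped-flow is better for conformational steps but needs a validated reporter. I would skip ITC, which could consume your entire template in a run or two.

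Report K½ and Kd separately, and if MST gives no signal, present K½ as a Km rather than an affinity. Show the committee kpol/K½ as well, because the preference for dCTP may lie as much in rate as in binding.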